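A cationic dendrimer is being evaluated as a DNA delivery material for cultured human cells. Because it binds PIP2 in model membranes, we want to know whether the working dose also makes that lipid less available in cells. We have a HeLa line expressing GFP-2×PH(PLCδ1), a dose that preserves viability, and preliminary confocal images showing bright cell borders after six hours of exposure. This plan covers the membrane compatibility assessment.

Bright borders will not count as evidence of compatibility. At normal PIP2 levels, the tightly binding reporter may keep the dendrimer off the lipid. The primary analysis will therefore use cells whose PIP2 has been partly lowered.

We will titrate an inducible PIP2 5-phosphatase until it alone gives intermediate labeling. Strong depletion would leave no room for a further effect. Cells expressing active or catalytically dead enzyme will receive dendrimer or vehicle, and we will score over 100 cells per group in at least three experiments.

For each line, the drop equals the percentage labeled with vehicle minus the percentage labeled with dendrimer. A larger drop with active enzyme will support reduced availability. Puncta will be tallied separately. In reporter-free cells, we will test whether an otherwise harmless level of enzyme increases growth inhibition by the dendrimer.

This design extrapolates from one compound in yeast, and reporter competition is an inference. A pilot will establish the usable induction range and sample size. Any claim of sequestration rather than depletion will require measuring total PIP2.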